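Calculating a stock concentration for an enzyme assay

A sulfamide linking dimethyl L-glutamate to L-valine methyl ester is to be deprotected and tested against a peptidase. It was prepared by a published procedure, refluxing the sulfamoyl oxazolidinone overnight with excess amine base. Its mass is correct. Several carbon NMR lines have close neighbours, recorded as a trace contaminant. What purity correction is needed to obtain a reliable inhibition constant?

Postpone the assay. Those neighbours may belong to a diastereomer formed in hot base, possibly approaching half the sample. It could have its own potency, which no concentration correction removes. Integrate resolved methoxy proton signals, confirming their identity by spiking with the D-valine analogue. If the batch is mixed, remake it: prepare the sulfamoyl chloride using sulfuryl chloride without base, add the partner, cool in ice, add triethylamine last and allow 30 minutes at room temperature. The cause remains unproven, so measure the new batch's ratio too.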